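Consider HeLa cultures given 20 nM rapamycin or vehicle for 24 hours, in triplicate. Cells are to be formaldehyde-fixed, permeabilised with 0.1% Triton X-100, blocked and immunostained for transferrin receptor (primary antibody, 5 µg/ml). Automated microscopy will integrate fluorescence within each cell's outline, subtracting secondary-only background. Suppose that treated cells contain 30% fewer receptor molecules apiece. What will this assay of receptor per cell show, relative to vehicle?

Proportional staining requires that antibody does not run out. At 5 µg/ml, IgG is about 33 nM, so an illustrative 100 µl contains roughly 2 × 10¹² molecules. Some 20,000 cells with roughly a million receptors each offer 2 × 10¹⁰ targets, leaving about a hundredfold excess. Both groups should therefore have the same fraction of receptors labelled. Saturating the epitopes preserves proportionality, because fewer receptors still bind fewer antibodies.

Rapamycin can also make cells smaller, perhaps by roughly 10–20% in volume. This would partly conceal the loss in a measurement of mean intensity, but fluorescence integrated over the whole outline follows the amount per cell. Background subtraction removes the area-dependent contribution from autofluorescence and secondary antibody.

Redistribution between the surface and endosomes could matter if one pool were missed. However, Triton exposes the internal pool, and formaldehyde crosslinking should retain receptor similarly in both groups. Cancelling the decrease would require about 40% more efficient detection per receptor in treated cells, which is implausible in thin adherent cells imaged through their depth.

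With identical, unsaturated exposures, treated cells should show about 70% of the vehicle signal per cell, reflecting the 30% reduction.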